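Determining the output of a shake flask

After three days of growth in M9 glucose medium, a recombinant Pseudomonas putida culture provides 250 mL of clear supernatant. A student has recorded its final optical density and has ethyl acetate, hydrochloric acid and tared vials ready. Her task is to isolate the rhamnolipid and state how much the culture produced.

The customary approach is to acidify generously and weigh the extract, but excess acid, like insufficient acid, promotes a boundary layer that probably traps product. Nearly all the rhamnolipid may leave the water while half never reaches the vial. Aim instead for pH 3.0, raising it with NaOH if necessary before extracting. Determine the rhamnolipid mass in both the original supernatant and the organic phase as HPLC concentration times measured volume. The first is production, and the second divided by the first is recovery. The optimum is only roughly known, so compare pH 2 through 5 if the layer persists.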